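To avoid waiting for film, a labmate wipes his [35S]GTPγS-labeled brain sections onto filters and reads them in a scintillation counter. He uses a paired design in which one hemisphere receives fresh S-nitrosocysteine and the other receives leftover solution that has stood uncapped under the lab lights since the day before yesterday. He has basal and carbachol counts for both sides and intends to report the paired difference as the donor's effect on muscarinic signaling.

Pairing removes variation between animals, but both hemispheres may have received an active treatment. Aged S-nitrosocysteine can nearly eliminate receptor-stimulated binding in sections, which would inflate his difference on any detector. He should compare the leftover solution with untreated and pH-matched vehicle tissue across several receptors, including adenosine A1, subtracting each treatment's own basal counts. General suppression disqualifies it as a control. He should measure the fresh-donor effect against untreated tissue, then check that 1 mM dithiothreitol during labeling reverses it and that fresh S-nitrosoglutathione reproduces it.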